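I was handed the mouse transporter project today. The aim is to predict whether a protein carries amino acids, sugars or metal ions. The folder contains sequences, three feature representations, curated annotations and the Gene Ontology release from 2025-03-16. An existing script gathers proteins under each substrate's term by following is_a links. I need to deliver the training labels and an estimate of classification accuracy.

An evidence code supports the connection between a protein and a term, and says nothing about that term's ancestors. I could therefore inherit false labels from entirely correct annotations. The script trusts every link, so the hierarchy needs most of my attention.

First, I'll list each root and its is_a descendants alongside their definitions and directly annotated proteins.

Second, I'll read every term that brings in a protein. Does the named substrate actually cross the membrane? Binding or gating isn't enough. When a definition fails, I'll walk back toward the root to find the link responsible. This release has glutamate-gated ion channels, GO:0004970, under amino acid transporters, GO:0015171, even though they pass inorganic ions. That could import a whole receptor family.

Third, I'll subtract each misplaced term and its descendants from the allowed set. One bad branch doesn't tell me how common the problem is, so I'll read the sugar and metal terms too and leave them intact if they fit.

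Fourth, I'll match direct annotations to the allowed sets. Propagated ones could bring the mistake straight back. Anything with independent, valid support stays.

Fifth, I'll tabulate families, domains and other functions, and investigate surprises. I expect the Gria, Grik and Grin products to leave the amino acid class and established carriers to remain.

As a backup, I'll standardize each representation, retain principal components covering 95% of the variance and run an Isolation Forest. I'll inspect proteins flagged in at least half of the representations, meaning two of my three. A real transporter can be unusual, and a large wrong family can go unflagged, so biology has to decide.

If I remove anything on statistical grounds alone, I'll do it within training folds to avoid flattering the accuracy. Scores may barely move after pruning, and they can't tell me whether the labels are right.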